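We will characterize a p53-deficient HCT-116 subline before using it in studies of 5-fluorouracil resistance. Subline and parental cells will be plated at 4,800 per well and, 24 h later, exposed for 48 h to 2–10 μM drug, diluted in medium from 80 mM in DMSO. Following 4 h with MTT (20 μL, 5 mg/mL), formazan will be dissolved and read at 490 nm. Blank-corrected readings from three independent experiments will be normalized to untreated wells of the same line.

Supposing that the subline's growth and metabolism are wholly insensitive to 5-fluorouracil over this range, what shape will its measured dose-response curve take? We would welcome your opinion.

The curve should be flat, lying at about 100% of the untreated value from 2 to 10 μM, with only replicate scatter around it. No IC50 could be fitted, and it should be reported as greater than 10 μM for a 48 h exposure.

MTT absorbance reflects the number of cells and their capacity to reduce the dye. If the drug changes neither, treated and untreated wells will make the same amount of formazan. Normalizing each line to its own untreated wells removes any baseline difference in plating efficiency or metabolic activity between the subline and its parent.

Because the reference wells receive no vehicle, it is reasonable to ask whether DMSO, which rises with the drug dose, could introduce a downward slope of its own. The dilution settles this. Going from 80 mM to 10 μM is an 8,000-fold dilution, leaving 0.0125% DMSO at the highest dose and 0.0025% at the lowest. Effects on the growth of lines such as HCT-116 generally need roughly 0.5–1% or more, and 0.1% is routinely tolerated. The highest concentration here is eight times below even that routine level, so the solvent will not measurably bend the curve.

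The assay conditions also suit the question. Starting from 4,800 cells, a few doublings over 72 h should give a strong signal. Although 490 nm is below the absorbance peak of formazan, the resulting reduction in signal is proportional in all wells and cancels on normalization.

The parental cells, by comparison, should show a dose-dependent decline, since low micromolar 5-fluorouracil ordinarily inhibits their growth. A falling parental curve beside a horizontal subline curve, reproduced across the three experiments, would confirm that the drug was active and support describing the subline as resistant over this range.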